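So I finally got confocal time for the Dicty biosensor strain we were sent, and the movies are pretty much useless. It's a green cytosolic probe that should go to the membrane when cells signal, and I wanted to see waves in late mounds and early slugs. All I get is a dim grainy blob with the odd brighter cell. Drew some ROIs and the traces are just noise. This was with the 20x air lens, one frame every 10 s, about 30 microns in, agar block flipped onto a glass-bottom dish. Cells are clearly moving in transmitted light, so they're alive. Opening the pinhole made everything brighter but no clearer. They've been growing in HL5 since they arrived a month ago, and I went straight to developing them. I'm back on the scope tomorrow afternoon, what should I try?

My best bet is that most cells have too little fluorescent probe, with the optics making things worse. The odd bright cell suggests uneven expression, especially if that month in HL5 was without selection.

Today, wash some growing cells into phosphate buffer for 30 to 60 minutes and compare them with untagged cells on any fluorescence microscope. Tomorrow, compare intact and dissociated slugs.

1. If most growing cells are dim, expression has drifted. Ask the sender about the drug and dose, and restore selection or thaw an early stock. That won't work by tomorrow, so concentrate on the bright cells, which can show translocation well against dark neighbors.
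2. If growing cells are bright but dissociated slug cells are dim, the probe fades during development. Image streams and early mounds for now, and ask whether the construct ends in mNeonGreen, which can fade in slugs when its C-terminus is free, possibly through degradation. If so, rebuild with Achilles or a red tag, or put mNeonGreen first if the probe tolerates it. This may not hold everywhere, so compare old and new versions in growing cells and slugs.
3. If dissociated cells are bright but intact slugs are murky, it's the optics. Use a 40x water or silicone lens and focus 5 to 15 µm in. Oil will do for the first cell layer.

Plate cells about 18, 15 and 6 hours before your slot to get slugs, late mounds and aggregating cells. HL5 causes vesicular autofluorescence, so grow the morning batch overnight in low-fluorescence medium if you have it.

On the scope, set the pinhole to 1 to 1.5 Airy units, since opening it further mostly adds haze. Use roughly 0.3 µm pixels, twofold line averaging and just enough laser to see cell edges. Your 10 s interval is fine, and 20 to 30 minutes should cover several waves. Measure the drop in cytosolic intensity within individual cells, because a large ROI averages membrane and cytosol together and cancels the response.

Before any long movies, add 1 µM cAMP to the 6 hour cells on glass, assuming the probe reports cAMP signaling, and image every 2 s. If even the bright cells show no recruitment within about 20 s, request a fresh vial.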